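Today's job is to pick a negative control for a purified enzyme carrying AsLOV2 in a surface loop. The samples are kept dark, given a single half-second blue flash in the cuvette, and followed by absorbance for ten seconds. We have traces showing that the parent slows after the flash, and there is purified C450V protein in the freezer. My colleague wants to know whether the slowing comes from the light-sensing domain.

Removing Cys450 prevents the flavin adduct without necessarily preventing all signaling. That matters when cells accumulate output through hours of light, where C450V can still switch tenfold or more and I would choose Q513L first. Here we give one flash and read the rate immediately, so there is no long exposure or accumulating reporter. I will use C450V as usual. Experience with these mutants varies among labs, so I will run it with and without the flash, confirming that both rates match each other and resemble the parent's dark rate.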